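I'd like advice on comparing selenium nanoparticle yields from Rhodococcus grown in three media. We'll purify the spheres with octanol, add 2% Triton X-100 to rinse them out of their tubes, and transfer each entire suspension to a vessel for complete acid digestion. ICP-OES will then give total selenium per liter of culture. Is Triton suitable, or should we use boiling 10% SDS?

Triton is suitable. The choice matters when you need dispersed particles or an intact cap. Triton removes less cap than boiling SDS yet can aggregate particles more, while SDS gives anything from steady size to stepwise growth, differing inexplicably between labs. Such work calls for checking cap and aggregation separately.

You are digesting the entire suspension, however, and clumped particles contain the same selenium as separate ones. Go ahead with Triton, digest completely, and calculate the yields using your normal blanks and calibration standards.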